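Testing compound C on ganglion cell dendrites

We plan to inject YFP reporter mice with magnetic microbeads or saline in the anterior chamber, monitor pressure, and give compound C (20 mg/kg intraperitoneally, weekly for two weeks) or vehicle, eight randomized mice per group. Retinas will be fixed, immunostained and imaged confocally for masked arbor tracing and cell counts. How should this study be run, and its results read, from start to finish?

Microbeads drawn into the drainage angle obstruct aqueous outflow and raise pressure. Ganglion cell dendrites typically retract before the cell bodies are lost, and sparse YFP labeling allows individual arbors to be traced. Compound C inhibits AMPK, an energy stress sensor whose activation restrains mTORC1-dependent growth, although it also inhibits other kinases.

A systemic drug could in principle disturb the retina by making its vessels leaky. That would require substantial barrier breakdown from two doses, which there is no particular reason to expect. Leakage and inflammation would also tend to damage arbors, making false protection unlikely, and the saline-injected mice given the drug would reveal such damage. The design needs no addition for this.

Run four groups of eight: saline or beads, each with vehicle or compound C. Record baseline pressure, inject one eye per mouse, and position the beads with a magnet. Start dosing at the same point in all groups, and measure pressure at least weekly at a consistent time of day.

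At two weeks, perfuse with paraformaldehyde, stain for YFP and the ganglion cell marker RBPMS, and flat-mount. On coded slides, collect confocal stacks of isolated cells with an axon, matching subtype and eccentricity across groups. Measure total dendritic length, field area, branch number and Sholl profiles, and count RBPMS-positive cells in fixed fields. Use the mouse as the unit of analysis, and test the interaction between bead injection and drug.

Bead eyes given vehicle should have smaller, simpler arbors than saline eyes, while cell loss may still be modest. If compound C brings arbors toward saline values at comparable pressures, with little effect in saline eyes, conclude that it protects dendrites from pressure injury. Higher cell counts would also indicate improved survival. If the bead groups are alike, with narrow confidence intervals, this regimen offers little protection.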